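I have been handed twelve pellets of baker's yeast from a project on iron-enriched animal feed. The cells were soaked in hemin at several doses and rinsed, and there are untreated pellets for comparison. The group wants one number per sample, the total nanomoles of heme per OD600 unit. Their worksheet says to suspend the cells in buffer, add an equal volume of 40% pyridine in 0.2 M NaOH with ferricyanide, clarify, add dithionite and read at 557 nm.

Strong pyridine going onto whole yeast makes me pause. It causes trouble when the question is how much hemin the cells have reduced. At 40%, the ferrous signal creeps upward, probably because injured membranes let reductants out. For that question I would work without oxygen or ferricyanide, strip the surface with 10% pyridine in 0.2 M NaOH for a minute or two, and go to 20% once the cells were out.

But this group wants only the total. Dithionite will turn all the heme ferrous before I take the reading that counts, so it makes no difference whether something from the cells reduces part of it first. I have no original oxidation state to protect, and a brief surface wash could leave behind heme that I ought to count.

I will follow the worksheet at the open bench. From the blanked, baseline-corrected spectrum after dithionite, heme in µM is 1000 × A557 / 34.7 for a 1 cm path. Multiplying by the extract volume in mL and any further dilution gives nanomoles, which I will divide by the OD600 units.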